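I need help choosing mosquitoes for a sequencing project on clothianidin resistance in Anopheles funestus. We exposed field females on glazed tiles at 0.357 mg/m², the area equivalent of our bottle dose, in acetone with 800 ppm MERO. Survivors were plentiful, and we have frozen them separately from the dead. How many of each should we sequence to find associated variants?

Comparing survivors with the dead assumes that survival marks resistance, but your tiles would probably spare susceptible mosquitoes too. Compounds requiring MERO can lose roughly 10- to 200-fold in potency there, so postpone sequencing. Establish a tolerated MERO level first, beginning at 2000 ppm, because it strongly affects clothianidin's potency on tiles. Then titrate a susceptible colony in fivefold steps from 500 to about 0.006 mg/m², since the gap is poorly known for your species. Select fresh mosquitoes at twice the dose killing 99.9%, and confirm resistance in standard bottles.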